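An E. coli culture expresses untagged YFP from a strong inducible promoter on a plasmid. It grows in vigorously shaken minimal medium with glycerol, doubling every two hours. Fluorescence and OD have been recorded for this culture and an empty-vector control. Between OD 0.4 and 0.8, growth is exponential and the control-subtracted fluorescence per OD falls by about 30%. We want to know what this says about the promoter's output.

The first question is whether fluorescence can stand for the protein made. That link can fail with heavily expressed EcFbFP or PpFbFP in minimal medium, where degradation, and possibly a limited flavin supply, lower the signal under a steady promoter. Here the reporter is YFP in an aerated culture. It is long-lived and forms its own chromophore without flavin, so the standard balance of synthesis and dilution applies.

1. Let X be biomass, measured as blank-corrected OD. Exponential growth gives dX/dt = μX, so μ is the slope of ln(OD) against time. A two-hour doubling gives about 0.35 per hour.

2. Let F be the fluorescence due to YFP, and define c = F/X. In practice, c is the culture's fluorescence/OD minus that of the empty-vector control.

3. Each unit of biomass produces fluorescence at a rate p. With negligible degradation, dF/dt = pX.

4. Differentiating the ratio gives dc/dt = p − μc. The second term represents existing protein being shared among more cells.

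5. Define s as the fitted slope of ln(c) against time. Then dc/dt = sc, and rearranging gives p = c(μ + s).

6. Check the limits. When s is zero, synthesis exactly replaces what growth dilutes. When s equals −μ, nothing is being added and c halves every doubling.

7. Insert the values. A 30% fall over two hours gives s = ln(0.7)/2, or about −0.18 per hour. Thus p is about 0.17c per hour, compared with the 0.35c needed to hold the signal level.

The promoter is therefore still active, but supplies only about half of what would maintain the current YFP content. Its output must have been higher earlier to build that content. Report reduced expression in the usual way, remembering that maturation makes fluorescence lag somewhat behind synthesis. No replacement reporter is needed.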